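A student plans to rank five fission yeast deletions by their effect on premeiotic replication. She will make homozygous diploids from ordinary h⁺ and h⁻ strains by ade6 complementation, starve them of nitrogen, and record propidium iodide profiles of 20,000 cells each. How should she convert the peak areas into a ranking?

Model answer: Any such conversion treats everything counted as a potential responder, which this selection does not ensure. With an unknown share of ineligible cells in each denominator, differences in composition become differences in apparent efficiency.

Adenine selection leaves mat1 unstabilised. Probably through switching, some diploids express only one mating type and should stay at 2C, exaggerating a defect. Others mate and enlarge the higher peaks, concealing one. Normalising to wild type cannot be trusted to cancel this, so the ranking may be wrong.

She should first put each deletion into mat1-P and mat1-M parents that both carry nonswitching H1Δ17, with a different antibiotic marker linked to each allele, and select for both. Using fresh colonies, she can then gate out clumps, expecting to keep roughly 70–95% of cells, and rank the shift from 2C to 4C against mei3Δ and mei4Δ controls, confirming by microscopy that the cells are meiotic.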